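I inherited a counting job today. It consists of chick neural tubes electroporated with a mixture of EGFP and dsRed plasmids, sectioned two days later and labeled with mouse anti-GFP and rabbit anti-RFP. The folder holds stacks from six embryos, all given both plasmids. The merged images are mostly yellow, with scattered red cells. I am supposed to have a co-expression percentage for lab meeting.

Normally I would divide yellow cells by all green cells, but that could approach 100% regardless of co-expression if this anti-RFP also recognizes EGFP, as some rabbit ones do. The scattered red cells show only that dsRed isn't appearing green.

The evidence is sparse, so I'll check ours on an EGFP-only embryo with identical staining and imaging. If its cells turn red only when anti-RFP is included, I'll switch antibodies, repeat that control and restain. Until a clean control or native dsRed supports the overlap, I won't call it co-expression.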